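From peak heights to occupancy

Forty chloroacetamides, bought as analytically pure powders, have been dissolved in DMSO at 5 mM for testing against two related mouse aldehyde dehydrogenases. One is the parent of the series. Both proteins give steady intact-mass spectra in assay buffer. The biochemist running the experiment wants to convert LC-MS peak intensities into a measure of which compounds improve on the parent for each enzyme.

Begin with what produces a peak. Its intensity is approximately I = r × c, where c is the concentration of a protein species and r is its instrument response. Anything in the well that changes either term affects the data.

With crude products of an activated-ester coupling, leftover ester can create extra species. Its concentration is at most the nominal fragment concentration × (ester equivalents − fractional conversion). Destroying it with hydroxylamine can instead make the protein signal collapse, even when a close homologue is unaffected. That is why crude screens need each protein tested before a quench is chosen.

Here the stocks were made from pure powders. They bring no ester and need no hydroxylamine, so both complications drop out and the standard calculation applies.

Let I₀ be the intensity of unmodified protein, I₁ that of the single adduct and I₂ that of the double adduct. Assuming that a small fragment barely changes r, the response cancels in the ratio:

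Singly labelled fraction = I₁ / (I₀ + I₁ + I₂ + …).

The procedure follows directly.

1. Add each compound at 50 µM to 0.5–1 µM protein in 25 mM HEPES pH 7.5 with 50 mM NaCl. Run matching 1% DMSO controls to locate the unmodified peak.
2. Hold all samples for 24 hours at 4 °C, so that exposure is equal, and then record the spectra.
3. Read I₁ at a shift equal to the compound's mass less about 36.5 Da, since alkylation releases HCl. Read I₂ at twice that shift.
4. Set aside compounds giving multiple adducts, which indicate reaction at several sites.
5. Calculate the fraction and keep compounds that exceed the parent on the same enzyme.

Reactivity and lipophilicity can also raise this fraction, so assess selectivity independently, for instance by competition in lysate.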